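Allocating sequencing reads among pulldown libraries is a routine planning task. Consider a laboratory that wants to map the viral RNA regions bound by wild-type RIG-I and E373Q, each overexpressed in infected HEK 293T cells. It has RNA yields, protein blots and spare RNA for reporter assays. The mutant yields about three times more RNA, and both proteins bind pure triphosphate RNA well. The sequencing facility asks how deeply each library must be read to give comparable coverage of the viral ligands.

The usual approach is to triple the mutant's read allocation. Its flaw is the assumption that viral capture stays constant while host RNA accumulates on top. RNA recovered with E373Q from infected cells is essentially non-stimulatory, a much greater loss than dilution explains. Unable to hydrolyze ATP and release host duplexes, the protein is apparently occupied by them in place of viral RNA. Binding assays with a pure ligand miss this because they contain no competitor.

Depth should therefore be set from measured ligand content.

First, establish background using an irrelevant bait and an RNA-binding mutant recovered from infected cells. Transfect reporter cells with equal masses of all samples, beginning around 250 ng per well in 24-well plates, and include a wild-type dilution series.

Second, convert the background-subtracted mutant signal into activity per mass relative to wild type, A. Multiply by Y, the relative RNA yield per recovered protein. Tripling the reads is plausible only if A × Y is near one. Expect a far smaller product, often expressible only as an upper bound.

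Third, examine the cause. Enrichment of 28S over 18S rRNA relative to input suggests trapping on ribosomes. A mixture of the two preparations tests whether the mutant sample merely inhibits the reporter.

Fourth, quantify viral RNA in inputs and pulldowns by RT-qPCR. Reduced input would suggest that mutant signaling suppressed infection. This measurement matters because competition is inferred largely from activity, and no dependable fold difference is available to borrow.

Finally, estimate the depth multiplier as viral copies per nanogram in the wild-type pulldown divided by the same quantity for the mutant, measured after any rRNA depletion. If the mutant shows no viral enrichment over controls, extra reads will mostly map background. In that case, map viral ligands with wild type and use the mutant library to study host binding.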